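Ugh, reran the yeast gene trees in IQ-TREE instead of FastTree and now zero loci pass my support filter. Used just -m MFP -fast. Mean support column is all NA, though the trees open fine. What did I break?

Nothing is broken, you just didn't ask for branch supports. FastTree calculates them by default, but IQ-TREE doesn't, so -m MFP -fast gives valid trees with no support labels and your script has nothing to average. Open a .treefile as text and you should see colons straight after the internal closing parentheses, with no numbers between.

The quickest fix is to rerun with -m MFP -fast -alrt 1000, adding -redo or a new prefix to get past the finished checkpoints. This gives SH-aLRT values, the closest match to FastTree's local supports. To save time, replace MFP with each locus's best model from its .iqtree report. If you'd prefer ultrafast bootstraps, use -B 1000 and drop -fast, since the two are incompatible.

Mind the scale before filtering. IQ-TREE reports these supports from 0 to 100 and FastTree from 0 to 1, so divide by 100 or a cutoff like 0.7 will pass nearly everything. Even then, you may keep far fewer loci, as FastTree's supports tend to run higher, at least for DNA from close relatives. That drop alone is no reason to lower the cutoff.

Try one locus first. If the mean is still NA, check that your script reads the new .treefile and ignores empty labels such as the root's (na.rm = TRUE in R). Requesting both support types also produces labels like 85.2/97, which need splitting before conversion to numbers.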